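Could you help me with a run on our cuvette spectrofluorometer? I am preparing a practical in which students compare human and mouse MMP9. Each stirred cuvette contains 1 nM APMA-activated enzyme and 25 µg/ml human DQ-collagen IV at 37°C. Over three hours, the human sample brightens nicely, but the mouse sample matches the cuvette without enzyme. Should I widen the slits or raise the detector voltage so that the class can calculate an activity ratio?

Change the substrate before touching the optics. Your human sample shows that the instrument detects cleavage. Mouse MMP9 at this concentration reportedly does not detectably digest human collagen IV even when active, and more gain would amplify the background too.

Give both enzymes 20 µM of a sensitive quenched MMP peptide, using the wavelengths specified for its fluorophore. Begin near 0.06 nM human and 0.15 nM mouse enzyme, and include a substrate-only cuvette. These amounts are just starting points, so run dilutions until doubling the enzyme doubles the blank-corrected initial rate. Have the students calculate (sample slope − blank slope) / enzyme concentration for each species. The ratio of those values describes activity on that peptide.

If the mouse enzyme cleaves the peptide, your flat trace is specific to its pairing with the collagen, since the human enzyme digested the same material. If it fails again, examine its activation and quality. Do this check before the class meets, because the collagen finding has little documentation and no known mechanism.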